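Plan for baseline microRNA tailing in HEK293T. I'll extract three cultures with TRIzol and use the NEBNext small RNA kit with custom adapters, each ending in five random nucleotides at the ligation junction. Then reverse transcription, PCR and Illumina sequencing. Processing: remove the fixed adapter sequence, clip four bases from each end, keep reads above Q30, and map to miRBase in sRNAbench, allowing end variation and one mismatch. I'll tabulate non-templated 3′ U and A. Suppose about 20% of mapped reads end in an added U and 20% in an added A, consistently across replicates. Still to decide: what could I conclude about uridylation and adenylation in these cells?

Let's draw a read after the fixed adapter is removed. We have five random bases, the microRNA, and five more random bases. Now we clip four from each end, which leaves one adapter base on each side. We then compare that read with a reference containing no adapter bases, and the permissive mapping lets many such reads through with an apparent tail.

How large is the effect? The leftover 3′ base will be U roughly a quarter of the time and A another quarter. Sometimes it will match the next precursor base and be called templated, so we expect roughly 19% apparent addition of each, depending on sequence, ligation bias and mapping. That is essentially our whole signal. Replicates cannot cancel it because they share the adapters, and Q30 filtering keeps it because the base was read correctly.

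Could polymerase or sequencing errors contribute too? At this quality they should affect well under roughly 1% of terminal bases, far too few to matter beside the leftover base.

We therefore can't conclude anything about cellular uridylation or adenylation from these percentages, which are most likely dominated by incomplete trimming. We should see similarly abundant added C and G, plus an extra variable base at the 5′ end. The libraries are still usable, so we can return to the raw reads, clip five bases from each end and remap. Added C and G should collapse, and the remaining U and A additions, probably lower and specific to particular microRNAs, will give us our baseline.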